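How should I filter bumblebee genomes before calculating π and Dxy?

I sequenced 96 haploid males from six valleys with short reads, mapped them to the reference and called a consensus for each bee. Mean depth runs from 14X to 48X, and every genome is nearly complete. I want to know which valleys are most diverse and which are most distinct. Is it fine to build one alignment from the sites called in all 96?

Best answer: Choose your bees by depth and tolerate missing calls. Shallow genomes tend to look too similar to the reference and to each other, even when nearly complete. Variable sites fail most often, so demanding 96 successful calls can hide that trend while discarding most variation and favoring reference-like sequence.

After masking unreliable calls in each male, compute pairwise distance as differences divided by sites called in both, counting invariant sites.

Plot each bee's depth against its distance to the reference and its mean distance to a fixed panel about equally related to all six valleys. Put your cutoff where the curves level off, since no universal value is established. Among bees above it, average distances within valleys for π and between valleys for Dxy, by chromosome arm.

If a valley retains fewer than two bees, report its π relative to similar-depth bees from one well-sampled valley, over identical regions. Finally, replot, and correct any remaining depth effect that rivals the differences among valleys.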